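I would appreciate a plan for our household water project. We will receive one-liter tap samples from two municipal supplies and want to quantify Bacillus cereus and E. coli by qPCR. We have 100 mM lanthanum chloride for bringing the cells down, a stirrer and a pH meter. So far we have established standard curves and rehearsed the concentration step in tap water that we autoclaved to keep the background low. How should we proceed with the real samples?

Hold off on the households until you have tested their water without autoclaving it. Your rehearsal could be misleading, because the same lanthanum dose may leave bacteria spread throughout a fresh sample. The change that makes the greatest difference is adding bicarbonate first. It probably corrects a shortage of alkalinity, though this has not been proved. You can put the pH meter away, since adjustments within pH 7-9 do not restore capture.

For each liter, begin by dissolving 1.68 g of sodium bicarbonate to reach 20 mM. Do not cut this to a slight excess over the lanthanum, as doses under 10 mM are untested. Next, pipette in 2 mL of your stock to reach 0.2 mM. Run the stirrer for 20 minutes, then allow an hour of settling. Gently take off the upper 90%, retain some for analysis, and homogenize the floc phase before withdrawing material for extraction.

Try this on both supplies, with each organism spiked at 10⁶-10⁷ CFU per liter, in replicate bottles receiving 0, 10 or 20 mM bicarbonate. From the target concentration C and volume V of each phase, calculate:

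Efficiency (%) = 100 × C_floc × V_floc / (C_floc × V_floc + C_supernatant × V_supernatant)

With a tenth of the volume retained, 10% represents no enrichment, while anything over 60% is a reasonable result. A negative qPCR in either phase leaves the answer unknown, so rerun with more cells.

Expect most B. cereus to be captured and E. coli to be more variable. These expectations rest on little replication, and nondetects are common around 10³-10⁴ CFU per liter, so include some dilute spikes. For quantification, determine overall recovery separately for each species against an equal spike extracted directly. Use membrane filtration for any supply that performs badly.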